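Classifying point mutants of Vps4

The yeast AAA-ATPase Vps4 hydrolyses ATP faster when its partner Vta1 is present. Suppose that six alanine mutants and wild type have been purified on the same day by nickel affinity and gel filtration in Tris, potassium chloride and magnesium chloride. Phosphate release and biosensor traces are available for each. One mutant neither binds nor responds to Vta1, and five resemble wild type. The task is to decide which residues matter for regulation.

The usual approach treats identical handling as a fair comparison, but going without nucleotide can affect each mutant differently. It can make a competent protein appear unresponsive or conceal an abnormal basal rate. Short exposure to ATP afterwards need not undo this, and two assays of one preparation share the same history.

The remedy is to purify every protein twice, including wild type and the five unremarkable mutants. Halve the cells before breaking them. Keep 1 mM ADP in all buffers for one half, including gel filtration, and omit it from otherwise identical buffers for the other.

Determine concentrations and yields by dye binding, because ADP interferes with ultraviolet readings. Equalise ADP in the reactions, then obtain basal and Vta1-saturated rates, fold stimulation, binding and dissociation. Repeat with independent preparations, always using wild type from the corresponding condition as the reference.

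Assign a role most confidently when a defect persists in both conditions. Otherwise, report each result with its purification condition. How widely this behaviour occurs is unknown, so begin with a small pilot.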